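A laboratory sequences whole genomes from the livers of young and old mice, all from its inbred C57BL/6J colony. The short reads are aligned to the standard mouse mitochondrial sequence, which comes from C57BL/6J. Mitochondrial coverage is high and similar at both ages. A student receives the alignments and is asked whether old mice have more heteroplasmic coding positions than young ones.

Question 1. What would be wrong with quickly dismissing an age difference as an effect of the reference?

It would blame a cause that these mice lack. Reference choice inflates apparent heteroplasmy when some samples belong to a maternal lineage deeply divergent from the reference. High depth and strict filters do not prevent that, so such samples need remapping to their own lineage before anything is counted. Here, both age groups belong to the very strain that supplied the reference. The alignments are already matched, and the student should use them as they are.

Question 2. How should the student make the comparison?

First, remove duplicates and retain properly paired primary alignments with mapping quality above 30. Second, count bases of quality 20 or more, marking coding positions covered by fewer than five reads as missing. Third, call a covered position mixed when its minor allele fraction reaches 0.15, and total the mixed and missing positions for each mouse. Fourth, flag mice for which either total exceeds the upper quartile plus 1.5 times the interquartile range. Finally, compare mixed counts between ages with a Mann-Whitney test. Report that test both with and without the flagged mice, because heteroplasmy is the outcome and removing high counts could remove a real effect.

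Question 3. What could the student conclude if the old mice score higher?

The ordinary reading would hold: old livers have more mixed positions at this threshold, which is consistent with heteroplasmy increasing with age. Distance from the reference cannot explain it, because the groups share one maternal background. As in any such analysis, individual calls may reflect contamination or nuclear copies of mitochondrial DNA, so an extreme mouse deserves inspection. The counts also say nothing about variants below 15%.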